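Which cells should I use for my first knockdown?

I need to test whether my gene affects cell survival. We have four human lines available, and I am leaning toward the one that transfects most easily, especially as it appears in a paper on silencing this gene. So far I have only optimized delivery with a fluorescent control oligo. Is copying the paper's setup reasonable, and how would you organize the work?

Choose a line that demonstrably expresses your gene, and make that a requirement for starting. A published knockdown can involve cells with hardly any transcript. Fold-change plots hide this by calling the control one, and antibodies sometimes bind the wrong protein. Any death you saw in such cells would probably be off target.

Most of the decision can be made at your desk. For each line, find several RNA-seq studies on subjects unrelated to your gene, so that nobody selected the data for the answer you want. Keep the untreated or vehicle columns, noting any extra treatments or questionable identities.

Divide your gene's value by the sum for all protein-coding genes, then multiply by a million. Compare it with TBP, a modest housekeeper, in that sample. Trust a zero only if genes at that level show up well, and think in powers of ten, as counts, TPM and FPKM handle length differently. If your favorite line keeps landing under roughly one part per million, believe that over the paper and revise your choice.

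Next, run your own stocks side by side with intron-spanning qPCR primers, a positive control, and controls lacking reverse transcriptase or template. Work out 2^−(Ct target − Ct TBP) and look at the Cts themselves. Be wary of the mid-thirties or a lag of five or more cycles, although neither boundary is sharp. Blot with an antibody proven on positive and negative lysates.

Transfect where expression is convincing. If it is nowhere, obtain another line, or compare overexpression with empty vector, which tests only what the gene can do. For a knockdown, finish by showing protein loss, matching effects from independent siRNAs, and rescue with a resistant construct.

The authors may still be right, since cultures diverge, some rare transcripts matter, and some genes need a stimulus. Clear expression under your own assay conditions beats any download.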